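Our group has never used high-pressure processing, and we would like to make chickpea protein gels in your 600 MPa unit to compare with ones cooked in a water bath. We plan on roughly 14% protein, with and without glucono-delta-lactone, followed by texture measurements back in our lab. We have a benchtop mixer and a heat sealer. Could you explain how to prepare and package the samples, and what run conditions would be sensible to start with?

I would start at 600 MPa for 10 minutes with water at about 20 °C, using samples sealed in flexible packs with as little air as possible. A protein content of 14% is reasonable, but bring a 17% set too, since pressure-set gels are often softer than cooked ones.

1. Mix the powder into water for an hour at low speed, allowing for its actual protein content. Hydrate overnight in the fridge, adjust to pH 7 and remove bubbles by vacuum or a brief spin, remixing gently after spinning. Do this before acidifying, as acid can thicken the slurry into a weak gel that holds air.
2. Gently stir in glucono-delta-lactone (GDL) just before packing, ideally on site, because it starts acidifying immediately. Try 1% by weight, checking beforehand that it gives your target pH, perhaps 4.5 to 5, after 24 hours. Keep the delay before treatment constant.
3. Fill plastic sausage casing, 20 to 25 mm wide, and tie it tightly to give cylinders you can slice. Avoid glass and rigid containers, as the contents shrink by about 15% under pressure.
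4. Place these in nylon/polyethylene pouches with a little water, squeeze out the air and seal twice across a clean, dry edge. Add a second sealed pouch with the label inside. Your heat sealer is adequate for this.
5. Run three independent batches, preferably in separate cycles. Compression warms samples by roughly 3 °C per 100 MPa, so expect a peak near 40 °C. Start at 10 °C if you want to minimise heating.
6. Cook matching packs at 95 °C for 30 minutes in heat-rated casing, then cool in ice water. Keep untreated controls too, since GDL alone may set the slurry.
7. Transport everything chilled and test after 24 hours at a common temperature, recording the final pH. Weigh any liquid in the casing, since acidified gels can weep under pressure and end up more concentrated.
8. Photograph cut faces from every treatment. Heat merges trapped bubbles into voids while pressure shrinks them, so cooked GDL gels may test softer without having a weaker network. If voids differ, check the storage modulus on a rheometer, as holes affect it less than hardness.

If the gels are too soft to cut, use a penetration test, then raise the protein content before extending the hold. Choose a minimally heated powder if you can, since already denatured isolates may respond poorly. Send us your pack dimensions beforehand so we can confirm the fit.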